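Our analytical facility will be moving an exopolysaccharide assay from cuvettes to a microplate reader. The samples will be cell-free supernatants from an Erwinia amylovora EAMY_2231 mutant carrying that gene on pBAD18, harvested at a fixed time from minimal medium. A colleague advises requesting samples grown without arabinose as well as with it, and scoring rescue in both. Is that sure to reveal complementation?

Yes, for this gene under those culture conditions. The uninduced plasmid restores secretion to the wild-type level. With induced samples alone, you would see roughly mutant output and wrongly report failure. The difference is already in the supernatants, so changing the reader will not remove it.

Request replicate glucose-free cultures with no arabinose and with 0.2% (w/v), including wild type and the empty-vector mutant as the negative control. Read them on one plate. Report consistent uninduced recovery as complementation, even when the induced wells stay low.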